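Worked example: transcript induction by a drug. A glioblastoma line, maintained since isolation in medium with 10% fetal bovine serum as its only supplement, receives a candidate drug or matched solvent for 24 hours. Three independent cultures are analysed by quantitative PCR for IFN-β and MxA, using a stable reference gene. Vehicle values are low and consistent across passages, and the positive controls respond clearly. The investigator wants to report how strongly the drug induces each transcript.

A fold change depends on the control as much as on the treatment. If a drug adds signal S to baseline B, the ratio is 1 + S/B, so anything that stimulates the vehicle wells can shrink it. Human platelet lysate can do this in glioblastoma cells, activating IRF3 and STAT signalling even at 2.5%. Cells grown in lysate should therefore be moved to fetal bovine serum and their baselines compared before induction is measured.

This line has only ever been grown in fetal bovine serum. That source of stimulation is absent, and the low vehicle values and working positive controls support the ordinary analysis. No adaptation or second medium is needed.

For each sample, subtract the reference gene Ct from the target Ct to obtain ΔCt. Subtract the matched vehicle ΔCt from the treated ΔCt to obtain ΔΔCt. Average this across the three cultures and report 2^(−ΔΔCt), assuming amplification efficiencies near 100%. Calculate the confidence interval on the ΔΔCt scale and then convert its limits to fold changes.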